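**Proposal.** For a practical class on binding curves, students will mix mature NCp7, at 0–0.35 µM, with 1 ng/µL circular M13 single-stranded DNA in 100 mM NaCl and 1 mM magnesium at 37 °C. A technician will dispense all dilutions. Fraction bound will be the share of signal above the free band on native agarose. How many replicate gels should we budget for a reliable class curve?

**Review.** Novice dilution errors would ordinarily drive the number, but the technician removes that source of scatter. Replication assumes, though, that the score tracks binding, and yours presumes that a flexible chain can only slow down when something sticks to it. A ligand that gathers the chain into a ball can let it through the pores faster, despite the greater weight and smaller net charge.

Here the M13 circle would be gathered up by NCp7 and leave your counting window on the wrong side. Every bench could agree on almost no binding in the tubes nearest saturation, and more gels would only tighten the error bars on that mistake.

With magnesium and circles this dilute, NCp7 complexes outrun free DNA. Your top dose is about one protein per nine nucleotides, where compaction is greatest. Trailing smears and stained wells report a separate process, the fusion of those particles, which surplus protein or concentrated samples encourage.

Before fixing the budget, pilot the series with 30-minute incubations on a 25 cm, 1% gel, run at 3 V/cm for 17–18 hours. Plot each band's advance over free DNA, call the result a compaction curve, and choose the replicate number from the variation in that advance between pilot gels.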